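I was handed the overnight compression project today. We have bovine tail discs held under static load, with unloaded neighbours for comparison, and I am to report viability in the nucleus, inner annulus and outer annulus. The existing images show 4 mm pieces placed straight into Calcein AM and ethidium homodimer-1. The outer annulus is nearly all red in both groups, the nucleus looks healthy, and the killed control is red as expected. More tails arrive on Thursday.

What catches my eye is that the unloaded outer annulus looks dead too. Calcein AM can miss live cells in that dense matrix, probably because it penetrates badly, while ethidium still finds the dead ones. Cutting to 4 mm is no protection. Healthy outer annulus can read a few percent when stained directly and around 90% after collagenase. Our killed control would be red either way, so above all I need a fresh live control for each region.

Here is what I will do.

1. On Tuesday I will start a dead control by snap-freezing a disc in liquid nitrogen and thawing at 37°C, twice, then holding it in PBS at 56°C for 24 hours.
2. On staining day I will dissect a fresh disc as the live control.
3. I will remove the bone from all discs and cut 3–5 mm pieces, keeping the three regions apart.
4. I will digest them in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C. This is the step we were missing.
5. Each piece will go into 1 mL of serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for 1 hour at 37°C in the dark.
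6. I will wash twice, coverslip in PBS and go straight to the confocal. I will lock the settings using both controls, because live tissue alone would tempt me to underexpose the red.
7. I will count at least three fields per piece, clear of cutting damage, and calculate 100 × green/(green + red).

I want every fresh region above roughly 85% and the dead control near zero. If fresh annulus falls short, I must sort out penetration before saying anything about load.

The recipe has only one laboratory's evidence behind it, and digestion could flatter my numbers by removing dead cells. I will therefore also compare red counts in digested and undigested killed pieces.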